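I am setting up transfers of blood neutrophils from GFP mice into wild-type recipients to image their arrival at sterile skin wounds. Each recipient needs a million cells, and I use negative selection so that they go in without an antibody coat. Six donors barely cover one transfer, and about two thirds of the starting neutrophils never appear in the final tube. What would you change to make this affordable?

Try depleting platelets in your donors. Mouse neutrophils often bear platelets that washing cannot remove, and selection probably discards these aggregates. If CD41 staining shows they are common, obtain ethics approval and inject depleting anti-GPIbα, about 2 µg/g intravenously, several hours to a day before collection. Confirm a platelet fall exceeding 90%, and handle donors gently. You could need half as many animals or fewer, though support is slim. First compare the fraction recovered, activation and adhesion with isotype-treated donors. Skip this if you want to track native platelet-neutrophil complexes.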